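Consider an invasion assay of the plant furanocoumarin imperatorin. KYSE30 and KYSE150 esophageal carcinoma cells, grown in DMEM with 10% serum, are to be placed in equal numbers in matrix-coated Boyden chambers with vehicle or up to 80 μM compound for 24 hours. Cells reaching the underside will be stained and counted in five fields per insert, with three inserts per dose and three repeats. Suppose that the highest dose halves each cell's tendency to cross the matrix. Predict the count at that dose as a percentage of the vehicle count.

In a Boyden chamber, cells must work through the matrix and squeeze through the membrane pores before they can be stained on the underside. The count therefore reflects the number of living cells above the membrane multiplied by the chance that each crosses in the time allowed. Usually only a minority cross in 24 hours, so the upper pool is barely depleted and the count is nearly proportional to that chance.

A compound could also lower the count by killing cells or slowing their division. Imperatorin, however, is generally only weakly cytotoxic at tens of micromolar over a single day, and these cells have time for about one division at most. A modest slowing of growth would trim the count by roughly a few percentage points, comparable to the scatter between inserts.

With equal numbers seeded and each cell half as likely to cross, the count at 80 μM should be **about 50% of the vehicle count** in both lines. If vehicle inserts averaged 200 cells per field, treated inserts would average about 100.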